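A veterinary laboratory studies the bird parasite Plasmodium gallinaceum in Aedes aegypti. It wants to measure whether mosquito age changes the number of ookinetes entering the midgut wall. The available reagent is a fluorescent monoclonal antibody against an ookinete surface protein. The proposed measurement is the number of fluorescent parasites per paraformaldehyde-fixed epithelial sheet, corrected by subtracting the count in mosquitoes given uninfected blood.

Start with how a parasite becomes a count. Suppose a gut holds N parasites, each detected with probability p, and contributes B background objects on average. The expected count is

C = pN + B.

An uninfected gut has N = 0, so it measures B and says nothing about p. Subtracting it leaves pN. If fixation drives p to zero, heavy infection and no infection give the same answer.

This is a practical risk. The P. falciparum antibody 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, probably because its epitope changes shape. That mechanism is unproven and other antibodies may tolerate aldehydes, so this one needs its own test. The procedure follows from the equation.

1. Make N positive and equal across preparations. Confirm ookinetes in bloodmeal material with Giemsa, then divide it into equal portions.

2. Vary only the preparation. Stain one portion unfixed and one after the intended fixation, each with an uninfected counterpart. With equal material examined, relative detection is R = (C fixed − B fixed) / (C unfixed − B unfixed).

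3. Interpret R only if the unfixed portion stains clearly. A value near one supports moving on to check infected sheets. A value near zero rules out that preparation, and no correction factor can recover the missing counts.

4. If fixation fails, measure N without the antibody. Cut complete, oriented 2 µm series of blood-filled guts at this species' invasion time, stain with Giemsa and examine at 400–1000×. Follow parasites across sections, and score those inside the epithelium separately from those merely beside it.

5. Validate alternatives for their own purposes. Unfixed whole guts may serve for early oocysts. Air-dried homogenate given two minutes in ice-cold acetone may serve for bloodmeal stages, but cannot show invasion.

6. Rear cohort mates for mature oocyst counts. Oocysts come from invading ookinetes, so abundant oocysts after blank sheets point to p, rather than N, being near zero.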